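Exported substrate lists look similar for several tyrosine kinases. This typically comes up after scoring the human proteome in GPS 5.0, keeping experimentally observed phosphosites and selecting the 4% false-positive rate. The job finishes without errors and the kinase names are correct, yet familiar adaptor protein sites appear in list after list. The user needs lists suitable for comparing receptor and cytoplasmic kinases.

Try loosening the threshold. For these models, strict filtering removes unshared sites proportionally faster than shared ones, so even distant kinases resemble each other more at 4% than at 15%.

1. Return to the unfiltered scores and export known sites at 15%, 9% and 4%.
2. Divide each pair's common sites by its total distinct sites to get the Jaccard index. Record how many kinases reach about 0.5 with another.
3. Connect those pairs in a network and look for links across families.
4. Temporarily exclude the sites assigned to the most kinases. Falling overlap indicates a shared core.
5. Sort sites into groups by number of database listings. Compare kinases per site at 4% between consecutive groups with Kolmogorov-Smirnov tests. Higher counts at widely listed sites suggest study bias, a suspected but unproven cause.
6. Keep the setting that minimises overlap with acceptable coverage, and merge kinases it cannot separate.

Measure each tool and kinase class independently. NetworKIN, PhosphoPICK and GPS serine/threonine predictions generally separate better when tightened.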